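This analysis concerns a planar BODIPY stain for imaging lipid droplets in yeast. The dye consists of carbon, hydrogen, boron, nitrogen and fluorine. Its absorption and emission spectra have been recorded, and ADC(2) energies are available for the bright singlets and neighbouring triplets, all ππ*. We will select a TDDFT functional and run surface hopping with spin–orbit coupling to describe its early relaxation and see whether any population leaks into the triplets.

**Choice of functional and states.** A benchmark limited to low states misleads when iodine sits on the π system, because high lone-pair charge-transfer states then supply the strong spin–orbit coupling, and functionals with little exact exchange put them too low. This stain has no iodine or other heavy atom, so that concern does not apply.

We will therefore compare functionals on the bright singlets and nearby triplets as usual, adopt the closest, including B3LYP if it wins, and propagate those states. We expect weak couplings and little early triplet population.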